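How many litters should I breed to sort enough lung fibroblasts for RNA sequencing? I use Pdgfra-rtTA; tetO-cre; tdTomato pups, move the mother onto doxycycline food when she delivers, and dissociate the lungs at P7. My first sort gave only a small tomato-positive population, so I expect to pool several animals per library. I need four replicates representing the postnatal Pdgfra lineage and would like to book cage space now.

Revisit induction before expanding the colony, because your yield may reflect under-labeling. Nursing pups probably get too little doxycycline through milk, and pooling cannot recover lineage cells that never turned red. For the next litter, administer 100 mg/kg intraperitoneally to the pups themselves at P0, and feed the mother 625 mg/kg doxycycline chow until sorting. There is no firm figure for the improvement, so measure the tomato-positive share of PDGFRα-positive cells against chow-only littermates. Then divide the cells needed per library by your new yield per pup to plan the breeding.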